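Under the electron microscope, certain antibody fragments appear on single HIV envelope subunits and never on the closed, three-subunit assembly. They seem to have broken it apart, but their site is probably just buried between neighbours.

In brain sections, an antibody can miss nitric oxide synthase after standard fixation yet find it after light fixation, probably because the stronger treatment obscures its site. In both examples, binding depends on the target's condition as well as its presence.

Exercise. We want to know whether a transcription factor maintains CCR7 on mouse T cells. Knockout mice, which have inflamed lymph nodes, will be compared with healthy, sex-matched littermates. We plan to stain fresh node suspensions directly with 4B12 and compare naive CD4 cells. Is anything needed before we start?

Solution. These groups differ in what surrounds the measured site, and a more heavily covered site yields less signal. Chemokine in the inflamed knockout nodes could supply that covering, so the factor might be credited with maintaining a receptor it doesn't regulate.

Add a stripping control. Bound CCL19 can prevent 4B12 from recognizing CCR7 that is still on the surface, although this isn't seen in every lab and needs checking. Before antibody staining, split each cold sample between a mock wash and ice-cold 0.2 M acetic acid with 0.5 M NaCl, testing 15–60 seconds. Neutralize straight away and wash twice. Attribute the difference to probable occupancy if knockout staining recovers while littermate staining stays level.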